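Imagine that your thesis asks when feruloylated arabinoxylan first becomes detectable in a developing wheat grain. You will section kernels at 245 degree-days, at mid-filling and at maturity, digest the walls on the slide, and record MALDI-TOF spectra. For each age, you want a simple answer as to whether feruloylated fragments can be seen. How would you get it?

Every oligomer in a mass spectrum brings isotope peaks with it, including one two mass units higher. Now, xylanase releases plenty of acetylated oligomers from young wheat, including ions at 743 and 875. Add two and you have 745 and 877, just where you would look for ferulate. You could date its arrival too early by counting isotopes, or too late by dismissing everything there.

So add acetylxylan esterase. In the cultivar for which we know the answer, the youngest of your stages then shows small peaks assigned to feruloylated oligomers, while mature grain has no acetyl ladders and needs no esterase. We cannot yet say whether the enzyme merely clears the view or actually supplies those ions, so a better spectrometer does not excuse you from comparing digests.

At each age, treat adjacent sections with and without esterase, using enough to abolish any 42 Da ladders, and average the spectra. Wherever xylanase alone gives ladders, base your answer on what remains at 745 and 877 with both enzymes.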